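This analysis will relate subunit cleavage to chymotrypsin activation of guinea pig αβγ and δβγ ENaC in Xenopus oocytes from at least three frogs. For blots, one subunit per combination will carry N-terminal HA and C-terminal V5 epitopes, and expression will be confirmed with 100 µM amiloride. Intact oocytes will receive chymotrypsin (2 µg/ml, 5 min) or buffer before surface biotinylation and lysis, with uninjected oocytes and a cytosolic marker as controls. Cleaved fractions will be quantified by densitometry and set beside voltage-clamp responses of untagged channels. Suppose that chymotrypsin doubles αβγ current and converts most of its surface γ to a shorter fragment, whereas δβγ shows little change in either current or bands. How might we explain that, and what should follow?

Chymotrypsin applied to intact oocytes reaches only the extracellular parts of the channel. Cutting γ distal to its furin site releases an inhibitory segment and raises open probability, so a shorter V5-bearing surface fragment alongside a doubled current is the expected signature of proteolytic activation. Absence of the cytosolic marker from the biotinylated fraction will confirm that these bands represent surface protein.

Because blots and recordings use different constructs, we have considered whether the tags could alter the protease response. Both epitopes are short and lie on cytoplasmic termini, across the membrane from the cleavage sites, and amiloride-sensitive current will confirm that tagged channels assemble and function. Moreover, the same tagged γ is used in both combinations and is readily cut in αβγ. To mislead us, the tags would have to protect γ only beside δ, in exactly the combination that also fails to respond without tags. That is implausible, so the two sets of measurements will be read together.

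The buffer-treated δβγ lanes will then distinguish two explanations. If γ is already in its shortest form, the channels were processed beforehand and chymotrypsin has little left to remove. If γ remains in its longer form with or without enzyme, assembly with δ probably makes the cleavage region less accessible. In either case, δβγ might already have a high open probability. We will follow this up by comparing sodium self-inhibition, which cleavage normally relieves, and by recording single channels. Weak self-inhibition and high resting open probability would indicate that δβγ needs no added protease to be highly active.

We will conclude that chymotrypsin activates αβγ, most likely by cleaving surface γ, and that replacing α with δ largely removes both this additional cleavage and the accompanying activation under these conditions.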